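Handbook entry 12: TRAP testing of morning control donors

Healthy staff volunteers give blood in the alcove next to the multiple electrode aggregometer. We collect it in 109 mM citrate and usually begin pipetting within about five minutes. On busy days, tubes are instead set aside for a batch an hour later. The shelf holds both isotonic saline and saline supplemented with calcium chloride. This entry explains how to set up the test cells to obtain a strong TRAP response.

1. Decide when the tube will actually be tested before picking a bottle, because the better diluent changes as blood rests.
2. For a five-minute run, take plain 154 mM NaCl. Replacing the calcium bound by citrate sounds helpful, but this early it yields nearly a third less than it would after resting. Saline already gives its whole response and appears to beat it.
3. For a run at 30–120 minutes, take 154 mM NaCl with 3 mM CaCl₂, since calcium now raises aggregation. Prefer this window for routine work.
4. Avoid intermediate delays, as the point where the ranking switches is unknown.
5. Incubate 300 µL each of warm diluent and blood for three minutes at 37 °C. Add 20 µL of 1 mM TRAP-6 and record the area over six minutes, so that runs are comparable.
6. Log the delay and validate separate limits for each procedure, since their values are not interchangeable.
7. Verify the choice locally, because support is sparse and confined to healthy adults. Run several donors in both diluents at five and 30 minutes, then calculate mean paired differences with confidence intervals.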